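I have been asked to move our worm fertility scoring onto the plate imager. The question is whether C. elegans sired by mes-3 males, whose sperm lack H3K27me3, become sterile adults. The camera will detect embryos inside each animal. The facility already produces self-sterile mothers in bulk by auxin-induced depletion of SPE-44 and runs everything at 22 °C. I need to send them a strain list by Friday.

I cannot treat mothers as interchangeable, because this sterility reportedly needs mes-3/+; fem-2(ts) mothers. The facility's strain could give accurately imaged false negatives. I will request mes-3(bn35)/hT2-GFP; fem-2(b245ts), shift L4s to 24 °C, and use their GFP-positive feminized daughters, mating and rearing at 15 °C. Unmarked sperm should then leave even heterozygotes mostly sterile, unlike marked controls. If the auxin design gives fertile worms, I will question maternal background and temperature before zygotic rescue. Evidence on substitutes is thin, so I will image both designs side by side.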